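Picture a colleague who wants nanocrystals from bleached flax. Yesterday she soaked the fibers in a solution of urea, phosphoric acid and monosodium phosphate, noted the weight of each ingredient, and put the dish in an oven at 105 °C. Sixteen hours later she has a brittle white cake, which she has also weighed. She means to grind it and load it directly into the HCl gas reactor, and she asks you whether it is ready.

Most of us would check that it is dry and say yes, but dryness only tells you that the water has gone. Urea decomposes slowly at this temperature, and more than half of hers is probably still there. Admit HCl, even at room temperature, and she should expect that cake to turn black at once. No washing will bring it back.

So send her back to the ventilated oven, allowing about 72 hours in all. Have her plot the cake's mass divided by the starting dry solids. She should see a straight decline to around 36 hours, then a slower loss to around 55 as unstable products break down. She stops when the curve is nearly flat, slightly above one minus urea's fraction of those solids. Heating indefinitely would acidify and brown the fibers, although a lightly tanned surface is fine.

Now, those times come from one cotton recipe, and we don't know how much residue is too much. She should trust her own curve, then blend the flax, let it regain about 6% moisture, and gas a pinch first. If that blackens, the rest needs longer.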